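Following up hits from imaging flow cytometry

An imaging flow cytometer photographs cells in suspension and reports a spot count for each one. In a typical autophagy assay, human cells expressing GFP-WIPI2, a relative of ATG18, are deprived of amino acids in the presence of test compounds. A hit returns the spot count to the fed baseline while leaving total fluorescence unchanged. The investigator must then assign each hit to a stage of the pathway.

Spot-counting software detects local contrast. It can return zero both for free protein and for protein distributed among many faint membranes, and acquiring more cells does not distinguish the two. Calling every hit a recruitment inhibitor therefore risks assigning an expansion defect to an earlier stage. The assignment requires two biochemical measurements from cells treated just as they were for cytometry.

**Membrane association.** Prepare fed cells, starved cells with vehicle, and starved cells with compound. Break them mechanically in chilled, detergent-free sucrose buffer. Clear the homogenate twice at 1,600 × g for 15 minutes, retain a portion, and sediment the rest at 137,000 × g for 20 minutes. Immunoblot the retained lysate and both fractions for WIPI2 and ATG12–ATG5. Confirm separation with calnexin for membranes and lactate dehydrogenase for cytosol. Using pellet signals from a single experiment, calculate:

Relative association = (target/calnexin with compound) ÷ (target/calnexin with vehicle).

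**Lipidation.** Blot for the ATG8 family member LC3 about 30 minutes into starvation, using a gel that resolves its two forms, such as 13% acrylamide with 6 M urea. Lipidated LC3-II is the band missing from ATG5 knockout cells. A time course with and without concanamycin A helps distinguish slower production from faster destruction.

**Assignment.** Reduced association with constant totals indicates a problem in recruitment or retention. Preserved or increased association with reduced LC3-II suggests a block downstream of binding, at or before lipidation. Preservation of both suggests faulty assembly that spares lipidation, since LC3-II alone does not demonstrate normal initiation.

**Limitations.** The pellet contains many kinds of membrane and may include compound-induced aggregates. Flotation or detergent controls address aggregation, while immunoelectron microscopy addresses location. Without such localization, small stalled phagophores remain an inference. Check cell viability as well, and confirm any proposed drug target genetically.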